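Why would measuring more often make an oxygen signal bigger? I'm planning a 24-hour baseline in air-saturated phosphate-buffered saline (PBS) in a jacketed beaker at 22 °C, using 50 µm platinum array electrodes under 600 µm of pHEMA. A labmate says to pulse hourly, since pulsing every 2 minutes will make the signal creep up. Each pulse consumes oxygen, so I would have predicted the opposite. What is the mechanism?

Your labmate is right about the effect, but its cause is unsettled. With those electrodes in air-saturated PBS, 2-minute pulsing increases the signal by something like two thirds over 24 hours, just as though oxygen were rising. Allowing time for oxygen to diffuse back deals with depletion and leaves this growth untouched.

One possibility is that reactive intermediates of oxygen reduction change the pHEMA. Another is that repeated pulses activate the platinum, which reverts during long rests. You don't have to choose between them, since hourly reading means both fewer intermediates and longer rests. It brings drift in buffer down about twentyfold, and you lose little detail with a sensor whose full response takes over half an hour.

Give the arrays at least a day in PBS first. Measure at −0.5 V versus Ag/AgCl for 20 seconds, and take the mean of the closing 5 seconds. When you plot it, increasingly negative current means a growing signal. For your baseline, run that pulse once every 60 minutes, with none in between.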